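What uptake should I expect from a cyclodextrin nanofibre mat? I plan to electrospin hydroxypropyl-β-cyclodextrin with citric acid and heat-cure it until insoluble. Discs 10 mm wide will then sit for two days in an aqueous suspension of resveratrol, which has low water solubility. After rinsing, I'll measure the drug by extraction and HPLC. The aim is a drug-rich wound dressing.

Best answer: A suspension can contain plenty of compound while presenting very little in solution. For hosts locked into a solid network, the dissolved share probably governs how much gets in, and strong affinity may not make up for its scarcity.

Your cured fibres are such a network, so I suspect uptake will be low, and you could mistake that for cavities ruined by curing. I can't give a number. Nanosponge powders, which are also crosslinked cyclodextrin, can take up around ten times more drug by concentrated ethanol soaking and filtration than by stirring in water and freeze-drying the supernatant. You already keep the solid, so your gain may be smaller, and citrate networks may reach only about 5% even from ethanol.

To find out, first see whether a spare disc keeps its fibres in absolute ethanol. If so, soak 5 mg of mat per millilitre of 10 mg/mL resveratrol solution for 48 hours in the dark. Set up water and 50% ethanol beside it. Recover every disc the same way, dry for three days at 25 °C, inspect for crystals on the fibres, and pick the solvent by extracted drug per mat mass.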